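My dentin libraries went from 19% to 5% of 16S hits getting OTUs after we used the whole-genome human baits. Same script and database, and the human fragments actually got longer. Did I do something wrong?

Probably not. Whole-genome human capture can sharply reduce the fraction of 16S hits that get an OTU, even with the same script and longer human fragments. For dentin, a rough planning figure is 0.15 to 0.3 times the unenriched rate, depending on protocol, and yours fits that.

The cause isn't settled. One possibility is that many of your hits aren't bacterial. The baits may pull down human 18S, mitochondrial 12S and related eukaryotic sequences, and the extra PCR can add artifacts. These could pass a permissive search against a broad database such as SILVA and then fail to get a bacterial OTU, inflating your denominator. Longer human fragments don't predict better assignment, and they don't show that length caused the drop either.

To check, take one library before and after capture and classify its unassigned hits against full SILVA, including eukaryotes. If they are mostly human or fungal, filter those out and recalculate, though that won't add any assigned reads. BLAST a few dozen failures too, and look for low complexity, leftover adapter or chimeras. If they are bacterial, plot assignment rate by read length. Similar rates within each length bin, with more long reads after capture, would point to length. Confirm that by cutting both sets to about 50 bases and rerunning, but only as a test, since it costs taxonomic resolution.

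Captured dentin may leave too few assigned reads to profile. Deduplicate before counting them or paying for more sequencing, since the extra PCR can let a few molecules dominate. You can also try a classifier that can stop at genus or family, or profile all the nonhuman reads with Kraken2 or MALT.

Use the unenriched libraries for community comparisons where you can. Lower yield needn't mean a distorted profile, but compare paired libraries at equal assigned depth before mixing the two. None of this suggests a problem with your human data.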